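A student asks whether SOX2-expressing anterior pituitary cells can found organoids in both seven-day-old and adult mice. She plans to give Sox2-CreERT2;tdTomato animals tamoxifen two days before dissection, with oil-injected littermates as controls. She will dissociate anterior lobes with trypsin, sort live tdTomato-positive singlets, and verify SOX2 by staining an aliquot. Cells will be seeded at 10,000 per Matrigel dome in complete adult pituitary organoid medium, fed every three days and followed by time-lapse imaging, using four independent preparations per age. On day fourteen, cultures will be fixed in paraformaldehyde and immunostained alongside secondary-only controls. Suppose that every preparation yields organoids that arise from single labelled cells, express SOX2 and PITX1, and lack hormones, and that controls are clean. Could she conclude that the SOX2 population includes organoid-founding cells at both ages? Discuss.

The claim I need to test is a modest one, namely that some SOX2-expressing cells can found organoids at each age. It does not require that all of them can, that the ages perform equally, or that the founders behave as stem cells in the animal.

My first concern is whether the label identifies the right cells. Because tdTomato is permanent, a cell could recombine and then lose SOX2, particularly in the rapidly growing neonatal gland. However, two days leaves limited time for that, and staining the sorted aliquot checks current expression directly. It seems unlikely that a few SOX2-negative descendants would account for every organoid in every preparation. Earlier leaky recombination would show up in the oil-injected littermates, which are clean.

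Next I wonder about aggregation, since 10,000 cells in a dome could meet and form clusters that resemble clonal growth. Singlet sorting alone would not exclude this, but she has time-lapse imaging, and the organoids are stated to arise from single labelled cells. Neighbours might supply helpful factors, although needing that support would not stop a cell from being a founder.

I also ask whether adult medium suits neonatal cells. That would matter if the young cultures failed or if she were ranking efficiencies, but both ages yield organoids. Contaminating SOX2-positive cells from the posterior lobe are another possibility, yet anterior lobe dissection and PITX1 expression together point to pituitary epithelium. The absence of hormones is expected in an expansion medium. It leaves differentiation potential untested, but her conclusion does not depend on that. Likewise, culture could induce SOX2, but the founders were labelled before dissection.

None of these risks seems large enough to undermine the reading, so I would go ahead as planned. Given the stated results, I am quite confident she could conclude that the SOX2-expressing anterior pituitary population includes cells able to found organoids under these culture conditions in both seven-day-old and adult mice.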